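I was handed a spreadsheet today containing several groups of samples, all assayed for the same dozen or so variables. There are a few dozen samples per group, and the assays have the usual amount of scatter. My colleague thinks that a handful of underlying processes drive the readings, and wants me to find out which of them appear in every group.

Separate PCAs would each chase their own noise. Even optimally rotated, truly identical components often miss congruence of .95, so getting .89 would tell me little.

I need the price of assuming sharing. I'll standardize within groups and fit them simultaneously, with some loading columns identical everywhere and the rest free. Holding the total fixed, I'll increase the identical columns from none to all, tracking 1 − residual SS/total SS. Components I can constrain almost for free, before fit drops sharply, count as shared, though merely similar ones could slip through.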